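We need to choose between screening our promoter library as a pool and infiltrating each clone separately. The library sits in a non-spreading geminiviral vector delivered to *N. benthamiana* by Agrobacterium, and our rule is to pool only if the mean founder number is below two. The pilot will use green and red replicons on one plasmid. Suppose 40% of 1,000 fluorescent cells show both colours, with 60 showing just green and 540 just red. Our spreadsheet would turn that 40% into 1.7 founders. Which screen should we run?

That pilot would not justify pooling. Your spreadsheet assumes equal colour shares, but 60 against 540 shows a strong imbalance, which linked replicons can produce. Imbalance makes two-colour cells rarer, so 1.7 is only a lower bound.

Estimate each colour by dividing the double-positive count by the opposite single-colour count. Green gives ln(1 + 400/540) = 0.55, and red gives ln(1 + 400/60) = 2.04. The total is about 2.6, with green supplying a fifth. This assumes independent Poisson founders and is not calibrated against known numbers. If repeats agree, infiltrate the clones separately.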